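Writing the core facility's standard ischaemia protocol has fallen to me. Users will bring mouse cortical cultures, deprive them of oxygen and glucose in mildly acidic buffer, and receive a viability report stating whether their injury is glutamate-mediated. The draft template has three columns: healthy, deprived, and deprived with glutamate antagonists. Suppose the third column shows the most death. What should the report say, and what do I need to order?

That outcome is one I should expect. In mouse cortical cultures deprived at pH 7.0, D-AP5 plus NBQX and LY341495 worsens death that depends on the proton-gated channel ASIC1a. Glutamate also binds that channel and boosts its currents, so three columns cannot justify the words "not glutamate-mediated".

The template needs both deprived groups duplicated with ASIC1a disabled. Asic1a knockout largely prevents the cocktail's extra killing. For users without knockouts, PcTX-1 at 100 ng/ml suppresses injury.

I'll specify 1 h of deprivation at pH 7.4 and 7.0, with 50 µM D-AP5, adding 10 µM NBQX and 10 µM LY341495 only as needed. Buffers must agree within 0.02 pH units after dosing. Purchasing mustn't substitute DL-AP5, whose L-isomer itself increases ASIC1a currents in transfected cells.

Reports will list live/dead staining, LDH and medium glutamate. The cocktail raises glutamate severalfold, but whether that drives the death or follows it is unsettled.

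I'll order pure D-AP5 and PcTX-1 with the other blockers. For injury that only the ASIC1a control relieves, the report will read "ASIC1a-dependent injury; glutamate not excluded".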